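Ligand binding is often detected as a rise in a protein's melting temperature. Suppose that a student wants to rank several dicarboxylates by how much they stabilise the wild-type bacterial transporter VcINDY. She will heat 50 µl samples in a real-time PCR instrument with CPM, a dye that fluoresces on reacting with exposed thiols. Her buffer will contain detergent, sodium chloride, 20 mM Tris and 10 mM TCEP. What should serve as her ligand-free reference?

The reference should be protein in buffer without TCEP. At 10 mM and neutral pH, this reductant raises the melting temperature of wild-type VcINDY by several degrees, so merely leaving out the dicarboxylate gives a baseline that is already shifted. TCEP carries three carboxylates, and binding at or near the substrate site is the likely, though unproven, cause.

TCEP also raises the background fluorescence of CPM. Using 8 µg of VcINDY per 50 µl gives a readable curve in 10 mM TCEP, but both the background and the stabilisation remain.

Where a reductant is required, first measure the final buffer pH, because TCEP hydrochloride can overwhelm 20 mM Tris. Then compare melting temperatures and substrate-induced shifts with and without a lower dose of neutralised TCEP, matching pH, sodium and potassium. Accept that dose only if both samples respond to substrate and the results agree. β-Mercaptoethanol is unsuitable here because it reacts with CPM.

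For a simple ranking, omit TCEP from purification onward, run a protein-free blank for every condition, and subtract the reference melting temperature from that obtained with each dicarboxylate.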